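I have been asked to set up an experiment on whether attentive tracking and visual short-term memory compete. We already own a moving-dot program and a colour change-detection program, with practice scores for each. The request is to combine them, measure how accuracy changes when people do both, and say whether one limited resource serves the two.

The easy splice would drop tracking into the memory delay. But then the colours have to survive a complete second task, which observers may favour. I could see memory fall and tracking hold steady purely because of my schedule, even with calibrated difficulty and tracking answered first.

What I need is a shared beginning and a shared end. Colours and target rings will appear together for about 1.2 seconds, then give way to white discs and moving dots. When motion stops, both probes will appear, and only afterwards will a random prompt select one answer. Nobody can safely abandon either task early, and no first response can disturb a second.

Baselines will use identical displays with one set ignored, calibrated per person to settle near 75%. Each cost is logit(single accuracy) minus logit(dual accuracy), with logit(p) = ln[p/(1−p)].

Support for this arrangement comes from few observers, so I'll inspect individuals. If just one task suffers, I'll examine timing and priority first. If both do, I still can't say whether encoding or storage is shared.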